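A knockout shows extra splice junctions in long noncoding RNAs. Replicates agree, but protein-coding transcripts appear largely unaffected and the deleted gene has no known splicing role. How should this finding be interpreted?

My best bet is that these junctions are repeat misalignments or have become easier to detect, without splicing itself changing. Long noncoding RNAs are often repeat-rich, scarce and inefficiently spliced, so extra coverage readily yields both false and minor junctions. Replicate agreement doesn't exclude a shared bias.

I would check these explanations in order:

- STAR and HISAT2 can invent introns by splitting unspliced short reads between nearby repeat copies, so more intronic or transposon RNA can mimic extra splicing. Canonical sites, long overhangs and unique mapping don't rule this out. Run EASTR on every sample to remove junctions with similar, multicopy flanks, then compare flagged fractions between genotypes and recount distinct junctions. Flagged junctions are probably false, while survivors remain unproven.
- Expression or depth may be higher. Downsample to equal coverage per locus, then test junction usage with LeafCutter or rMATS, comparing against coding genes of similar expression. If the excess disappears, it reflects detection.
- Batch or clone may track genotype. Compare library method (rRNA depletion retains more repeat RNA), intronic read fraction and RNA quality, and confirm in independent clones or by rescue.
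- Normally degraded transcripts may be surviving. Upstream antisense transcript accumulation suggests impaired nuclear exosome activity, while more isoforms with premature stops suggest weakened nonsense-mediated decay. Metabolic labeling can test stability.

Also check whether the loci cluster near the deletion, which would suggest a local effect or linked strain background.

If the shift survives, validate five to ten junctions by RT-PCR and sequencing. Reversal on rescue ties the effect to the gene, but claiming a direct splicing role needs more, such as rapid changes in nascent RNA after acute depletion. Until then, report it as increased lncRNA junction detection.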